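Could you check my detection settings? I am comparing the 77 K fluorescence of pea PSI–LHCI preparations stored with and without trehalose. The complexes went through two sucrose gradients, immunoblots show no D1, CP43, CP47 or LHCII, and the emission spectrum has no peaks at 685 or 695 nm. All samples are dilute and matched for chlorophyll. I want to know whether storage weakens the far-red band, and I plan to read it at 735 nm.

At 77 K, PSII in leaves emits a long, smooth tail that runs beneath the PSI band and outlasts it. When both photosystems are present, the PSI peak is therefore not the purest place to detect. You would then scan Fv/Fm across the far red, detect at its minimum near 750 nm, and fit the remaining PSII share using the Fm spectrum.

Your blots and spectrum, however, show that purification has removed PSII. Nothing in these tubes supplies that tail, so go ahead at 735 nm, where the signal is strongest.

Add the same amount of an internal fluorescence standard to each sample, since freezing alters the light path from tube to tube. Freeze several independent aliquots per storage condition, and keep the excitation, slits and geometry fixed. Subtract the matching buffer blank, divide the 735 nm reading by the standard's signal, and compare each condition with freshly prepared complexes in the same buffer. Save the whole spectra as well, so that you can distinguish a weaker band from one that has shifted.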